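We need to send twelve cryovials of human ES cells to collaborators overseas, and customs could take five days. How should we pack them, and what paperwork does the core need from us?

Use a liquid nitrogen dry shipper rated for at least ten days, since dry ice can run out in customs.

1. Charge it for 24 hours, pour off free liquid, and load the vials on prechilled canes with a temperature logger.
2. Ship early in the week with a courier that handles customs and can recharge it. Keep backup vials.
3. Confirm classification with your safety office, usually exempt human specimen or UN3373, and use the corresponding leakproof packaging with absorbent.
4. Ask the core for its form. Expect to supply a signed material transfer agreement, consent provenance, ethics approvals, mycoplasma and pathogen results, a vial list and a customs invoice.

Check first that the original supplier allows onward transfer and that your collaborators have any import permit, as these take longest.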